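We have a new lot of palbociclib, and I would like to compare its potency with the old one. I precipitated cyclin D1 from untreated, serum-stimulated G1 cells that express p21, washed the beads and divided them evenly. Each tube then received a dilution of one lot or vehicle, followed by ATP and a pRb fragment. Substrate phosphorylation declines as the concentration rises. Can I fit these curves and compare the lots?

Yes, fit them in the ordinary way. Cyclin D1 precipitates can conceal palbociclib's effect when living cells are treated and the complexes are washed before the assay. In that design, the inhibitor is gone during the reaction, and treatment appears to have left the active CDK4 in p21-free complexes that the cyclin antibody still collects.

You added the compound after the last wash, to equal portions of one untreated preparation. It is present while the kinase works, and every tube started with the same mixture of complexes. The decline therefore measures inhibition directly.

Subtract the background from a control-antibody precipitate, then calculate percent activity as 100 times the corrected signal with drug divided by the corrected vehicle signal. Keep ATP, solvent and incubation time identical, and stay within the linear range of the reaction. Fit activity against log concentration and compare the half-maximal concentrations and their uncertainty across repeats. Those values compare the lots under your assay conditions, while a dose for cells needs its own phospho-pRb titration.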